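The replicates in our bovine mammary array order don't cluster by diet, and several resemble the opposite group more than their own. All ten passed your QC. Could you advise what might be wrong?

Most likely nothing is wrong with the arrays. Dietary effects on mammary expression are often smaller than differences between cows, so samples need not cluster by diet even when some genes respond. Our QC assesses technical quality, but cannot establish sample identity or tissue content.

The quickest check is a PCA plot colored in turn by days in milk, parity, somatic cell count, sampling date and extraction batch. If one explains the grouping, include it in the model, although ten samples will support only one or two covariates.

Biopsy composition is the next candidate. Compare epithelial markers (KRT8, EPCAM), fat markers (ADIPOQ, PLIN1) and inflammatory genes (S100A8, CXCL8) to spot fatty samples or subclinical mastitis, and adjust for any strong gradient.

A labeling mix-up is worth pursuing mainly if you see two clear clusters with samples sitting squarely in the wrong one. Check the tube records, and if doubt remains, genotype leftover material against the animals. Please don't relabel or drop samples on clustering alone.

Then test diet directly in limma with array weights, blocking on cow if animals were sampled twice. If few genes pass, gene set testing may still detect coordinated changes, such as in lipid synthesis. For a future trial, a crossover design or baseline biopsies would remove much of the variation between cows.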